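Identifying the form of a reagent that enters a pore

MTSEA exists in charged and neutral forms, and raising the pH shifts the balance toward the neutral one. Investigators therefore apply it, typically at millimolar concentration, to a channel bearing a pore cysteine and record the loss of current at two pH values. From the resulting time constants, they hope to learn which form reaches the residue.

Total concentration must also be varied, for example by using 2 and 0.1 mM at each pH. Modification can be nearly saturated, apparently limited by slow exposure of the cysteine, so tenfold less active reagent may only halve the rate, and more thiolate need not raise it. Plot τ against inverse concentration for each form, fitting τ ≈ τmin × (1 + K/C) with a free intercept, τmin, and half-maximal concentration K. Favor the form that ranks all conditions along one rising line. Evidence for this behavior is limited, so measure both parameters at every site.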